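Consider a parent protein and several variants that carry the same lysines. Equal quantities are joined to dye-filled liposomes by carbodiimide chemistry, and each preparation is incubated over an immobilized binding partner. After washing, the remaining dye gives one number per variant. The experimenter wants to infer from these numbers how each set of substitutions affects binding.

Attach every variant through one shared site, for the following reason. Schematically, signal = F(n × f, K), where n counts proteins per liposome, f is the fraction with accessible binding faces, and K is affinity. Isolating K requires matching n × f. Under random coupling, even non-lysine substitutions probably shift both factors, so the signal can vanish with K unchanged.

Therefore, standardize f with a biotinylated terminal Avi-tag away from the binding face. Standardize n by loading one streptavidin-liposome batch equally, without exceeding peak signal. Until then, any zero may be an artifact.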